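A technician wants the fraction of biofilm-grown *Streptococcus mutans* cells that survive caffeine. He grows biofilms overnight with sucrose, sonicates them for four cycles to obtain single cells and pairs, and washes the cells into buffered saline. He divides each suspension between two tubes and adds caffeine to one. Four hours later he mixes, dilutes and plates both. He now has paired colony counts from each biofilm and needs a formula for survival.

A colony arises from one viable particle, however many cells that particle contains. If a tube holds N live cells per milliliter, averaging m per viable particle, plating a volume v after a D-fold dilution gives about C = Nv/(mD) colonies. For equal plated volumes, with t marking treated and u untreated,

(Ct × Dt)/(Cu × Du) = (Nt/Nu) × (mu/mt).

The count ratio therefore equals relative survival whenever m is the same in both tubes.

That equality can fail when caffeine acts on an intact biofilm. Stressed cells appear to anchor themselves to the existing glucan matrix through a surface lectin, so they resist sonication and mt rises. Sonication must then be calibrated on the hardest condition to disperse.

Here, however, sonication came before caffeine. Both tubes were filled from one washed, dispersed suspension, and no established biofilm remained to be toughened. The factor mu/mt can be taken as one, leaving the ordinary formula:

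Survival = (Ct × Dt)/(Cu × Du).

He should calculate this for each pair, summarize across biofilms and keep his four cycles.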